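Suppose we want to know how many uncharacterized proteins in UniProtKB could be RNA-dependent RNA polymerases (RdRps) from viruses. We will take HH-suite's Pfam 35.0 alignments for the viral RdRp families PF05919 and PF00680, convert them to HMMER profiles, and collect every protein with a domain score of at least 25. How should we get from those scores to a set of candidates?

The usual approach names each hit after the profile that found it, but here most hits look more like reverse transcriptases (RTs) than RdRps. The resulting count can be about an order of magnitude too large.

To find a better rule, consider what a score measures. For a protein x, the bit score is essentially

S = log2[P(x | profile) / P(x | background)].

A score of 25 says that the profile explains x better than background does. It never asks whether an RT model would explain x better still. RTs are abundant relatives of RdRps, and both source alignments include RT-like sequences. That mixture probably drives the excess, although kinship alone might let RTs through.

Either way, the alternative we need to test is RT. Subtracting two scores for the same region cancels the background:

D = S(RdRp) − S(RT) ≈ log2[P(x | RdRp) / P(x | RT)].

To obtain the two models, build a tree from each alignment. Use named RdRps to identify one group, and maturases and group II intron proteins to identify the other. Make a profile from each group, score every hit with both, and keep those with D > 0. This is the decisive step. It has been applied in real searches, with no tally of genuine RdRps discarded and no benchmark against higher cutoffs.

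If we choose different profiles or another cutoff, we first search verified controls from outside the alignments: RdRps, unrelated proteins and varied RTs, including those of retrotransposons. When only RdRps pass, splitting is unnecessary. When RTs pass too, we raise the cutoff if the scores separate cleanly, and otherwise use D, checking that known RdRps remain. Missing RdRps or passing unrelated proteins means fixing the search and trying again.

On every route, we finish by dropping proteins with a strong BLAST match to RT or an RT-like PalmScan core, and we count the rest as candidates.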